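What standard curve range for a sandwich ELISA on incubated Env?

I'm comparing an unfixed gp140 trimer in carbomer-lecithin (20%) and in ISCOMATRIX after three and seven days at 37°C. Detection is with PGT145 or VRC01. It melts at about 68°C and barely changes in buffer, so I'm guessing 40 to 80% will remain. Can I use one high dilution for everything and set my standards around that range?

Extend your standards down to the detection limit, and read the late carbomer-lecithin samples at the lowest practical dilution with matching adjuvant blanks. Expect background by day three for both antibodies. This adjuvant can remove apex and CD4-binding-site recognition together, however stable the protein is in buffer. Your guess suits ISCOMATRIX, which leaves roughly half after a week.

Add samples at 0, 2, 6, 12, 24 and 48 hours, and compare each antibody with its own untreated starting value. Evidence is limited and ELISA sensitivity may differ, so run one pilot plate first.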